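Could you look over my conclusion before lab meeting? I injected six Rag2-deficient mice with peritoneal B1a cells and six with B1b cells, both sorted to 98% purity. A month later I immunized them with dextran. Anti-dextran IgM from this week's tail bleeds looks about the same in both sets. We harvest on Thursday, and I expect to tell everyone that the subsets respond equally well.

Calling them equal could credit B1a cells with antibody made by B1b cells, because B1a recipients can become mixed despite a clean sort. Reports vary between labs, so check yours on Thursday.

Take paired serum and counted lavage from every mouse. Identify B1 cells without CD5, then split them by CD5. Multiply each subset's fraction of live cells by the live cell yield. Plot anti-dextran IgM against each count, looking within groups. If titers follow B1b numbers in both groups, and better than they follow total B1 numbers, CD5-negative cells are the likelier source.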